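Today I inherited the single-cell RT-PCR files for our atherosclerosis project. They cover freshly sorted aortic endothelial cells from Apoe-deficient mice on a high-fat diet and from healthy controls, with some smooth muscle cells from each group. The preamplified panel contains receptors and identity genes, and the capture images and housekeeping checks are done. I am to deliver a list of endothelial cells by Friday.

My first instinct is to discard anything with Myh11. But these cells came out of a muscular wall, and preamplification picks up traces. If they all carry a little, I would discard everything. That pattern has only slender support, so I will plot candidates against smooth muscle and look.

What I need is the distance between them. I will average the two median Myh11 Ct values and use that cutoff if it sits in a clear gap. Cdh5-positive cells stay if Myh11 comes up later or never. Overlapping cells get flagged, and Ptprc-positive cells go.

I must check each group separately, because atherosclerosis lowers smooth muscle Myh11 and could narrow the gap.

For independent support, I want Gpr116 and Eltd1 present and Lgr6 and Mrgprf low or absent. Both pairs running high would suggest a doublet. Disease also lowers Cdh5, Gpr116 and Lgr6, so I will read the markers together.

Before Friday, I will count losses per marker in each group and see how the list changes with the cutoff two cycles either way.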